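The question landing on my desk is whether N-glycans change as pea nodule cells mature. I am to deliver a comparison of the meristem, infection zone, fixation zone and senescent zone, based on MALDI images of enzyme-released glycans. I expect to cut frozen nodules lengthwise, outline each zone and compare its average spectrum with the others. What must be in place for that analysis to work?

Comparing zones requires detectable glycans, and soybean nodules offer dozens when formalin-fixed and paraffin-embedded but none identifiable when fresh-frozen. If uncrosslinked glycoproteins wash out, my pea cryosections could suffer likewise. I'll fix and embed, skip the water exchange after acidic retrieval, dry the slides and apply PNGase H+, for a richer set of glycans than the standard PNGase F treatment provides. Results aren't uniform across labs, so I'll check counts and localization in matched frozen and fixed pea nodules first. I'll map the zones in paraffin unless frozen sections hold up equally.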